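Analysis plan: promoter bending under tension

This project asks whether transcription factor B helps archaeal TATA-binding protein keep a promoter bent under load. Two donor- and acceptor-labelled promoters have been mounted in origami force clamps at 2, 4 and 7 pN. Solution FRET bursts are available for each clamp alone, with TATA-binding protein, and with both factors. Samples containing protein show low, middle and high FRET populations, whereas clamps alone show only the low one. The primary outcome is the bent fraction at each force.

The dataset contains no sample with protein but without origami. It therefore cannot distinguish a partly bent promoter from background that needs both ingredients, however well three Gaussians fit.

Before assigning states, we will record both promoters as free duplexes under all three protein conditions, with identical buffer, concentrations and burst selection. These will define the peak positions. Clamps with severed springs will supply zero-force data.

The middle population will be classed as carrier-associated only if the duplexes lack it and it persists across promoters, protein mixtures and forces, including zero. We will then model it with one fixed area, taken from the best-resolved normalised histograms. The outcome will be A_bent/(A_bent + A_unbent). Including background as bent would most inflate the conditions with little bending and make the complex seem too resistant to force. We will examine residuals, repeat the fits over a plausible range of areas, and report the controls.

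If the population occurs on duplexes, or responds systematically to force or factor B, its area will remain free while we examine dye effects, fast exchange and a real intermediate.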